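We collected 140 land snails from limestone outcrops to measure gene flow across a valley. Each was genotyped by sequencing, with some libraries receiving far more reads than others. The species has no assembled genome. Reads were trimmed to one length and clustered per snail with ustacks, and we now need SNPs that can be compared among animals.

A restriction site shared by several snails yields nearly identical reads in each. Running ustacks reduces these to one consensus per snail. Pooled consensuses therefore resemble reads from one individual, and ustacks can cluster them again. This bypasses cstacks, which can silently lose most shared tags, particularly deeply sequenced ones.

The settings follow from that picture.

1. Presence must remain countable, so name every consensus uniquely, including its snail, and pool them as FASTQ with constant high qualities.
2. One record represents an entire locus, so run ustacks with `-m 1`. Variable animals need mismatches, so start with `-M 2 -N 4`.
3. Comparisons require shared loci, so keep clusters containing at least 70 distinct snails.
4. Alleles left separate would divide a heterozygote's reads into two apparent homozygotes, so run all-against-all blastn and retain one tag per group at 98% identity or higher.
5. Align reads with Bowtie 2 and call with GATK, requiring about eight per genotype.

Support comes from a few plants and older software. Confirm that you recover nearly all the shared tags cstacks finds, and screen for repeats unless your enzymes were methylation-sensitive.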